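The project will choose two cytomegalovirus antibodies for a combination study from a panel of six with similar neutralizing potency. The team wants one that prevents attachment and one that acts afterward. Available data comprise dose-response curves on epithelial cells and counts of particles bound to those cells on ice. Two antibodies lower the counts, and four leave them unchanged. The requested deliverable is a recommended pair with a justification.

Pair selection will wait for binding measurements at 37°C. The four apparently later-acting antibodies may include attachment inhibitors, because cold counts can reflect tethering while missing stable receptor engagement. Choosing now could pair two attachment blockers.

Each antibody, at a neutralizing dose, will be preincubated with dual-labeled virus for two hours at 37°C, alongside buffer and isotype controls. Mixtures will be divided among cold binding, warm binding and infection. Warm cultures will receive virus for 20 minutes, followed by 100 minutes in medium with the same treatment before fixation.

Relative to control, A will express total particles per unstripped cell, and P will express the fraction of capsids lacking envelope label. We will compare A × P with relative infection to identify unexplained inhibition.

The later-acting partner must preserve binding at both temperatures. Low P will support assigning it to penetration. Candidates with low A will be classed as probable attachment or mixed inhibitors, after an early time course checks for degradation.

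Since temperature-dependent misclassification has little supporting evidence, we will report both binding results for every candidate.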